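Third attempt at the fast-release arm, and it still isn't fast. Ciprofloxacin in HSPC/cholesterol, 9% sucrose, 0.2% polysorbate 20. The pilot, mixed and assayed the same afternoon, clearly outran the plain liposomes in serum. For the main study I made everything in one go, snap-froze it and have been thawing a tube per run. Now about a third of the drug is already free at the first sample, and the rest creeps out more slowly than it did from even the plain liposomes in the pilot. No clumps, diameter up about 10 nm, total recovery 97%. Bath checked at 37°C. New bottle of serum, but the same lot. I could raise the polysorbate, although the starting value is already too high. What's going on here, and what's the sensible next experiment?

Freezing is the likeliest cause, and it probably did two things. Freezing and thawing with polysorbate present lets some vesicles leak despite the sucrose, giving your burst. It also crystallises the concentrated ciprofloxacin inside those that stay intact. The crystals must dissolve before the drug can leave, so the remainder comes out at roughly half the rate of plain unfrozen liposomes. Neither change needs to alter size or total recovery much.

I wouldn't raise the polysorbate, as in frozen samples that mainly enlarges the burst. Swapping surfactant is unlikely to help either. Brij 30 also gives a burst and a slow tail, and polysorbate 80 can clump these liposomes on freezing, even in sucrose.

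Next, take one never-frozen batch and split it four ways: plain and polysorbate-containing, each either kept unfrozen or snap-frozen and thawed as usual. Add the polysorbate just as you did in the pilot. Measure free drug before adding serum, then run all four together in the new bottle, with extra early time points. Plot release as a fraction of the drug still encapsulated at time zero, so the burst doesn't distort the rates.

If I'm right, the unfrozen polysorbate sample will reproduce the pilot, and its frozen partner will show free drug before it meets serum, followed by slow release. A slower frozen plain sample would further support crystallisation. Cryo-TEM could confirm it by showing elongated crystals inside the vesicles, but you don't need that to proceed.

The runner-up is leakage during longer contact with polysorbate while you prepared the large batch, which you can test by holding an extra unfrozen tube for that long. If even the fresh mixture is slow, compare drug loading, polysorbate-to-lipid ratio and diluent osmolality with the pilot. Serum is an unlikely culprit with the same lot.

For the main study, keep the plain stock at 2 to 8°C and add polysorbate at a fixed interval before each run. If you need it faster still, try 0.2 to 0.4% in a hypotonic diluent, unfrozen, and recheck the starting free drug. Adding it after thawing may reduce the burst but leave the crystals. If your plain arm was frozen too, replace it, since its release has probably also slowed.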